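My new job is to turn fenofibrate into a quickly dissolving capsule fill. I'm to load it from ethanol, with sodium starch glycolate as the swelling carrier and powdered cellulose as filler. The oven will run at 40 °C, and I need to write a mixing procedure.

Melting is the familiar concern with fenofibrate, but the oven is about forty degrees below its melting point. The open choice is whether the filler gets wet. Whatever sits in an evaporating solution can become built into the dried granule, changing how readily the drug leaves.

My powdered cellulose stands where microcrystalline cellulose does in ezetimibe dispersions. Including that before drying can halve early release, despite good solubility and low crystallinity. If mine behaved likewise, I might wrongly blame the starch carrier. This is only a suspicion, since my materials differ, some formulations speed up, and labs don't agree.

I'll start by kneading the solution with the swelling carrier alone, borrowing 2.5 parts per part of drug as a trial ratio. After a day's drying I'll sieve to 0.3–0.85 mm and blend in the cellulose dry. I'll also make a plain dry blend, and the same composition dried with the cellulose and sieved alike. Early dissolution of those three will decide which procedure I write up.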